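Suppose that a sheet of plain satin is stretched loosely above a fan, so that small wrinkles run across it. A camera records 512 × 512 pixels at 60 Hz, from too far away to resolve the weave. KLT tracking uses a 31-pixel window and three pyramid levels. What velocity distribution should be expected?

The visible features here are transient and nearly identical. Under those conditions a good match need not be the correct one, and this is the probable source of the false jumps seen when tracking rippling water.

With no print or weave to anchor it, the tracker may likewise exchange one glossy wrinkle for another. We should suspect a central peak flanked by spurious extremes, which would raise variance and kurtosis and could be misread as the cloth snapping.

To test this, begin with the provisional recipe for water. Expand the window to 129 × 129 so that many wrinkles are matched together, confine the search to one level, and permit 8 pixels of forward-backward error, since a strict limit may discard most tracks. Repeat at widths of 65 and 31, inspecting overlays and recording survival. Adopt a smaller window only where false jumps are no more frequent.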